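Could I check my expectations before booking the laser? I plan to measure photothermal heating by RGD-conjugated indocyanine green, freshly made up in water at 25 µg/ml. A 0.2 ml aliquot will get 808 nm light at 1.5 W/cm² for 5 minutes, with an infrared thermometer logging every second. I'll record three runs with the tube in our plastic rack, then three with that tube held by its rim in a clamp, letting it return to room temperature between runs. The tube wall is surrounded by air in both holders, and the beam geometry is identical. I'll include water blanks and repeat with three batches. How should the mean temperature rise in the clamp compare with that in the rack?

With the same beam and air around the tube, I'd initially expect matching rises. But you're reusing one aliquot, and indocyanine green degrades readily in water under light and heat, even with RGD attached. Each run delivers 450 J/cm² to just a few micrograms of dye, so I'd expect substantial bleaching within the first few runs. Cooling won't restore it, and the clamp always gets runs four to six. Extra batches simply repeat that bias.

So the clamp's mean rise should come out clearly lower, because its dye is depleted. Use a fresh aliquot for every run and alternate the holders, and the two should agree closely.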